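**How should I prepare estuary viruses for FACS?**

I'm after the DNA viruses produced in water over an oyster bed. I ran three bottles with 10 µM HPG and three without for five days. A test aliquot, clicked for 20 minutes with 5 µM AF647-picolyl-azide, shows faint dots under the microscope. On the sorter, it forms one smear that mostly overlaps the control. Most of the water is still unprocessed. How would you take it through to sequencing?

**Accepted answer**

Change the click reaction before adjusting the sorter. Run it for six hours without oxygen, and cut your dye fiftyfold.

A camera can collect light from a faint dot over a long exposure, but a sorter sees each virion for microseconds, close to its detection limit. People keep the reaction short for fear of background and DNA damage. Yet a long reaction with dilute dye can give brighter particles on a darker background, with DNA still suitable for sequencing. Removing oxygen maintains Cu(I) and should limit damage. Less dye probably means less nonspecific binding, although the reason background drops is unknown.

1. Concentrate each bottle, controls included, on 100 kDa filters. Wash three times with 0.02 µm-filtered PBS.
2. Bubble every buffer and reagent with argon.
3. Add fresh cocktail to reach about 250 µL, with final concentrations of 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine, 25 mM sodium ascorbate and **0.1 µM AF647-picolyl-azide**.
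4. Close the tube with minimal headspace and leave it for **six hours** in the dark at room temperature.
5. Remove the reagents on 100 kDa filters and stain with SYBR Gold. Keep at 4 °C and sort within 12 hours.
6. Plot AF647 against side scatter. Set the gate using a no-HPG control clicked equally long, which also exposes chlorophyll in that channel. Check sorted particles for both stains by microscopy.
7. Lyse by liquid nitrogen freezing and alkaline treatment, then perform multiple displacement amplification and sequence.

The timing rests on limited evidence, and some waters do fine with 30 minutes. Try both durations on labeled and control aliquots at unchanged settings, and compare viral contigs at matched particle counts and read depth. Go short only if the population is clearly resolved. Either way, expect poor recovery of genomes under 10 kb.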